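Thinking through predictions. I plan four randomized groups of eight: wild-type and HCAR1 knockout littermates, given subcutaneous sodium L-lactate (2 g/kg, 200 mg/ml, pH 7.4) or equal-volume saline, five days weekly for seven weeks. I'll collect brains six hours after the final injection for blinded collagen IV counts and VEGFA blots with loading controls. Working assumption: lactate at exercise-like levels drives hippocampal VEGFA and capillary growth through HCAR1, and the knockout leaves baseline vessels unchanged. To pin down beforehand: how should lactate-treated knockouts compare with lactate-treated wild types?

A dose of 2 g/kg is about 18 mmol/kg, enough to raise blood lactate transiently into the range of hard exercise and engage HCAR1, which responds to millimolar concentrations. Knockouts will still transport and metabolize lactate, but under the working assumption they lack the link to VEGFA and vessel growth.

Anxiety deserves consideration because lactate can provoke panic in susceptible people. These mice have no stated predisposition, however, and all groups receive the same handling. To mimic the predicted result, lactate-specific stress would have to be sustained, depend on genotype and increase hippocampal capillaries. Chronic stress tends, if anything, to suppress hippocampal VEGF and vascular growth, so this is an unlikely explanation.

The solution is also strongly hypertonic, at about 1.8 M sodium lactate, and ordinary saline does not match its sodium load or the alkalinization that follows lactate metabolism. Both lactate-treated genotypes receive that same load, though. It would obscure the comparison only if it drove substantial angiogenesis independently of the receptor, which is not especially likely and would show up as a rise in treated knockouts over their saline controls. Injection sites should still be rotated and checked for irritation.

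Lactate-treated knockouts should therefore have lower hippocampal capillary density and lower VEGFA than lactate-treated wild types, remaining close to both saline groups. The difference should reflect a gain in wild types that the knockouts fail to make. Capillary density is the firmer prediction because it accumulates over seven weeks, whereas VEGFA at six hours is a snapshot. The result to specify beforehand is a genotype-by-treatment interaction, with a positive lactate effect in wild types and little or none in knockouts.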